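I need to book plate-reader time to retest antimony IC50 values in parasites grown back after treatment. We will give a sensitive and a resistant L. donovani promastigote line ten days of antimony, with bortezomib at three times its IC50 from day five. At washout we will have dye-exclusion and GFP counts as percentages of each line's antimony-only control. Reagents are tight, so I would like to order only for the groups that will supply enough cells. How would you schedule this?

The natural first move is to book the groups with the highest percentages and drop the rest. You could end up waiting on idle flasks after discarding the useful ones. On this schedule, a sensitive line can stain nearly as well as its control and mostly fail to regrow in three weeks, whereas a resistant line with barely any viable signal regrows reliably. Their different baselines, one arrested and one dividing, probably contribute.

1. Set up several independent cultures per line and treatment, including antimony alone, and save the absolute viable counts.
2. Wash every culture at 1800 × g for 10 minutes and return it to drug-free medium at 26 °C.
3. Check weekly for motile promastigotes, and calculate cultures regrown over cultures washed at day 21.
4. Keep the negatives for six to eight weeks, as they may be merely delayed. List them as having no regrowth by the last day checked.

Order reagents and confirm each IC50 slot only once that group is visibly multiplying, and leave a later slot open for stragglers.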